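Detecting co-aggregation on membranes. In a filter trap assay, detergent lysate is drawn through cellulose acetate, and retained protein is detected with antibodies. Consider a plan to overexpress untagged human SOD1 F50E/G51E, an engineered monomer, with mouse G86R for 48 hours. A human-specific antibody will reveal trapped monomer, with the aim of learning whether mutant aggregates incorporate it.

A spot cannot show incorporation if the monomer is retained unaided. In pelleting assays, overexpressed F50E/G51E alone is roughly as insoluble as the disease mutant A4V by 48 hours, probably through loss of dimerization. Its fluorescent fusions nevertheless look soluble, so microscopy is no safeguard.

Express the exact untagged construct alone, beside wild type and A4V, under the planned conditions. Compare pellet-to-supernatant ratios over three repeats, and filter the same lysates. If the monomer greatly exceeds wild type, withhold the claim of incorporation until an independent assay shows association.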